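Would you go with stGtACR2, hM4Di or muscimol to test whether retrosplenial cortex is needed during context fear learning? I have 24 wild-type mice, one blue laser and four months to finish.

I'd use hM4Di, because retrosplenial cortex is long and context learning takes minutes, so coverage matters more than timing.

Inject AAV-CaMKIIa-hM4Di or an mCherry control bilaterally at two or three anteroposterior levels, with ten mice per group and four for piloting spread and c-Fos suppression. After three to four weeks, give everyone CNO at 3 mg/kg intraperitoneally 30 minutes before training, then test drug-free the next day. That fits comfortably in four months. Inhibition outlasts training, so a deficit could include early consolidation. In some circuits, but not all, recall needs the same inhibition again. Before calling a deficit failed learning, check whether CNO restores freezing, testing both groups in training and novel contexts, counterbalanced.

Choose stGtACR2, in a Cre-independent construct, if separating acquisition from consolidation is essential, accepting that blue light covers less tissue. Muscimol is better if virus delivery would delay you, since you can train a week after cannulation, but it can spread into hippocampus.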